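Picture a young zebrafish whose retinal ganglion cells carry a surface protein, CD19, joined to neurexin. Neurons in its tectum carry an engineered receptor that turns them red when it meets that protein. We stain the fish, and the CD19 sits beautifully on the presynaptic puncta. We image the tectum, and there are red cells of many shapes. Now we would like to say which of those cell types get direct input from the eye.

We cannot say yet, however good the staining looks. In flies, neurexin fusions concentrate at active zones and still light up unconnected neurons, probably through stray ligand along the axon. Synaptobrevin and syndecan fusions are more selective there, so build those first. Then let wiring choose your construct. Find receptor-bearing cells that brush retinal axons but are known to get no retinal synapses. If they turn red more often than in fish without ligand, discard that construct. Laboratories report mixed outcomes, and fish may differ, so check every fusion yourselves.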